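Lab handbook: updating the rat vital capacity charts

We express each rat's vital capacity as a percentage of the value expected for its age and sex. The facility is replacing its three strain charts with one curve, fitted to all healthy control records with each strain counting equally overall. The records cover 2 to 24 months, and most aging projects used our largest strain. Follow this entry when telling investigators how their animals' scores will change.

1. Within each age band, divide each strain's weight × count by the sum of those products. One fitting weight per strain leaves ages unbalanced, so a growing share of large rats can masquerade as preserved capacity.
2. Plot all four curves by sex and mark crossings. A refitted curve can exceed even the largest strain's chart, so never assume it lies between them.
3. Multiply each old percentage by old prediction / new prediction. Report changes by age, because even the largest strain loses points wherever the new curve is higher.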